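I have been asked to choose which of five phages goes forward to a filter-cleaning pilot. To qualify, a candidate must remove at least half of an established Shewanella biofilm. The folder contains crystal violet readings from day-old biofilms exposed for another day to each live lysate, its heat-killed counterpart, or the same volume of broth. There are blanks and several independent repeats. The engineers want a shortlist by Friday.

I should score every candidate against the broth wells before applying the cutoff. Within each repeat, I will take blank-corrected means for live lysate (P), heated lysate (H), and broth (U), then calculate percent removal as 100 × (U − P) / U.

Pairing each phage with its own killed lysate is tempting, but heated stock can build extra biofilm, which I would then count as biomass removed. If H were a quarter above U, a true removal of 40% would appear as 52% and qualify. Each lysate might inflate its baseline differently, so even the ranking could change.

The heated lysates therefore get their own column, 100 × (H − U) / U. Findings on this effect differ between labs, and I cannot assume that our stocks show it. I will check H/U for all five, since only a ratio near one makes the two baselines equivalent.

The engineers will get the candidates that reach 50% against broth, with the spread across repeats and a note that the figures describe whole lysates after one day of exposure.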